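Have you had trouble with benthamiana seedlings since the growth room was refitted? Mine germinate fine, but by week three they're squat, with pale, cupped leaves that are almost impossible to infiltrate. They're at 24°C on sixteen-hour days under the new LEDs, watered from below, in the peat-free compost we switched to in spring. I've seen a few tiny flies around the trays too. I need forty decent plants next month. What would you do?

My first suspect is too much light from the new LEDs, since squat, pale, cupped plants are typical of that. Measure at leaf height with a PAR meter and aim for about 100 to 150 µmol/m²/s, by dimming, shading or moving the trays further away. Your temperature and day length are fine, but check that the refit hasn't left them in a dry draught. Around 60% humidity is good.

Next is the compost, as peat-free mixes can run short of nitrogen and stay wet underneath. Add about a quarter perlite, give half-strength balanced feed weekly from week two, and drain the trays after watering. The flies are probably fungus gnats, whose larvae nibble roots, so tip out a plant and look. Yellow sticky traps and a Steinernema feltiae drench should control them.

With your deadline, I'd sow sixty to eighty now with all those changes, since they need four to five weeks. Meanwhile, shade some existing plants, feed some others, and compare the new growth after a week to see which helps. As insurance, raise twenty of the new batch in another growth space, in a compost that is working for someone else.

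On infiltration day, water well and cover the plants with a clear lid for an hour or two beforehand, which helps open the stomata.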